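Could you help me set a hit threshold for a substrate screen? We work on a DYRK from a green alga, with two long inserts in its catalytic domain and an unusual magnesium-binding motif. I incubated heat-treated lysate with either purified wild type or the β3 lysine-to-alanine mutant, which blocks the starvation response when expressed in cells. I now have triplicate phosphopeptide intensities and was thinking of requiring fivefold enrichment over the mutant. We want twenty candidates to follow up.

Measure your control's activity first. In such a divergent DYRK, the lysine mutant can remain about half active, so real substrates might show only twofold enrichment and miss your cutoff. Blocking the starvation response settles nothing, because active mutants can interfere while inactive ones do nothing.

Assay lysine, activation-loop and catalytic-aspartate mutants beside wild type and a mock purification, using equal enzyme and linear conditions. Calculate percentage activity as 100 × (mutant − mock) / (wild type − mock). How often lysine mutants stay active is unknown. If yours does, rescreen against a well-behaved, near-background mutant before setting any threshold.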